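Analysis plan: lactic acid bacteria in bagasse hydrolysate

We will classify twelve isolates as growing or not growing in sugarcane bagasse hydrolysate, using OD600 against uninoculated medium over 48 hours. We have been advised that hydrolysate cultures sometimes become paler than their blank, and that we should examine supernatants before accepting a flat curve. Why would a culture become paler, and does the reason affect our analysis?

The cause is unsettled. Cells might degrade colored compounds, or a difference in pH or redox state might change the color of the hydrolysate or of any resazurin. The analysis is the same either way, because lost color offsets gained turbidity.

Clostridium thermocellum can lighten poplar hydrolysate medium until it reads below the blank, a finding based on negative readings and visible paling without colorimetry. For our isolates in bagasse, we will presume neither fading nor a matched blank.

Strong rises will count as growth. For flat curves, we will spin culture and blank samples, protecting anaerobic ones from air, and promptly compare the supernatants at 600 nm against water. For lighter culture supernatants or negative curves, we will try a photometric correction untested in these cultures: whole-sample OD minus the same sample's supernatant OD, both against water at one path length. We will follow this from time zero, including in uninoculated medium.

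Because precipitate also pellets, isolates with an apparent or borderline corrected rise will be classified as growing once cell counts confirm it.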